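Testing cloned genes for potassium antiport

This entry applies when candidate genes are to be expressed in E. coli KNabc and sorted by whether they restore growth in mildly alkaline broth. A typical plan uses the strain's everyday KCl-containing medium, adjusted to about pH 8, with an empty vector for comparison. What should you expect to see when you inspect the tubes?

Expect even the empty vector to grow. At pH 8.0 with the customary 87 mM KCl, a K⁺/H⁺ antiporter merely makes the culture denser. Follow these steps to get growth versus no growth.

1. Omit the KCl, since this is the change that makes negatives fail while positives grow. The broth is 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris, with no added NaCl either. Positives probably use potassium already present in the tryptone and yeast extract.

2. Set the pH to 8.0. Although pH 8.5 also stops negatives, it can stop a real positive and lead you to discard it.

3. Preculture at pH 7.0, without added KCl, to an OD600 of 1.0. Inoculate at 1% so that all strains start alike.

4. Include three controls. Empty vector reveals background growth, RDD or UmpAB demonstrates rescue, and Halomonas alkaliphila NhaD, which carries Na⁺ but not K⁺, tests specificity. Grow them at pH 7.0 as well, to show that the inocula are healthy.

5. Read the controls after 24 hours at 37 °C. Expect all three to grow at pH 7.0 and only RDD or UmpAB at pH 8.0. Growth of NhaD beside a clear vector tube means that rescue is not potassium-specific. If the controls do not separate, try adjusting pH or KCl before screening. Repeat this check for a new host or medium batch, where the separation may differ.

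6. Retain candidates that fail to grow. The clean result is known for RDD and UmpAB, both of which also transport sodium, and may not extend to K⁺-only, low-affinity or weakly expressed proteins.

7. Verify candidates that grow, since one with a high affinity for sodium could use trace Na⁺ even when NhaD fails. Assign K⁺/H⁺ antiport once you have measured it in everted vesicles with sodium-free KCl.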